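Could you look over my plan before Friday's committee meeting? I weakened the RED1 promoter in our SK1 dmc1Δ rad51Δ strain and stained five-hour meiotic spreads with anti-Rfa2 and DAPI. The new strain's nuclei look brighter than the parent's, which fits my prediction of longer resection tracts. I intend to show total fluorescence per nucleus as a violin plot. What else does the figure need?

It needs evidence that the extra brightness comes from resected DNA. Reducing Red1 makes large RPA clumps in DAPI-poor areas more frequent, and these arise even without resection, so an artifact would also fit your prediction.

Add rad50S controls for both promoters, giving you breaks that stay unresected. Derive size and DAPI cutoffs for clumps from them. Then, blind to strain and retaining clump-bearing nuclei, plot clump frequency and the remaining chromosomal signal separately. That separation is an untested precaution, so let a hotspot Southern blot carry your claim about longer tracts.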